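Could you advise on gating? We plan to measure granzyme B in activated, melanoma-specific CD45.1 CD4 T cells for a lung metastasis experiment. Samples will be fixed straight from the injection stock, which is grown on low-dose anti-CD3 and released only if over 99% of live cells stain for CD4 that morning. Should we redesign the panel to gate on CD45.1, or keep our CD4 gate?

Any compulsory signal makes me ask which real cases fall short of it. Ultrasound maps built from only the brightest microbubbles, for example, can omit whole beds of faint vessels.

The bias needs a sizeable excluded group. A week after transfer, tumour-bearing lung can contain one: CD4-negative donors with more granzyme and killing activity but less cytokine co-production. There, you must start from the congenic marker to get numbers and function right.

You are sampling the stock, though, and your release criterion holds that group below 1%. It could shift your granzyme-positive frequency by one percentage point at most. Keep your CD4 gate.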